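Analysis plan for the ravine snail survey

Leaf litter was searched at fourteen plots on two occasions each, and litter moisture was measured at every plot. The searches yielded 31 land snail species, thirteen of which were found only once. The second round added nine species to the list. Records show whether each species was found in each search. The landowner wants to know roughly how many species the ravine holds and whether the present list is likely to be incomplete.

We will estimate richness N in JAGS with a data-augmented multispecies occupancy model, adding all-zero records and summing the binary inclusion indicators. The inclusion probability will have a Beta(0.001, 1) prior. Community means on the logit scale will have normal priors with standard deviation 2.25.

Under this setup, surveys that miss almost nothing can suffer very slow indicator mixing, leaving R-hat for N above 1.5 even after long runs. Here, thirteen of 31 species were found once and the list was still growing quickly. This survey is far from that condition, so ordinary convergence practice applies.

1. We will run three chains from dispersed starting values, inspect traces, and require R-hat below 1.1 for N and the hyperparameters. Chains that fall short will be extended as usual.

2. We will quantify incompleteness by averaging [1 − ψ(1 − (1 − p)^2)]^14 over the fitted community distributions of occupancy ψ and detection p.

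3. With ceiling M and smallest sampled richness m, we will enlarge M until fewer than 1% of draws exceed M − 0.1(M − m). A dependable regional checklist may supply a cap instead.

4. We will refit under alternative priors, and with and without moisture, because leaving out a relevant predictor can yield a narrow interval that sits too low.

5. We will examine how much weight the model gives to poorly detectable snails. An excess inflates N, and a shortage deflates it. A group that litter searches almost never reveal cannot be excluded by any check.

6. We will present the median and 95% credible interval. If the missed share exceeds about 15–20%, as seems likely, the estimate will be broad and may well be too high despite convergence. We will describe it as a sign that species may remain unfound, without treating it as a dependable count. Width alone will not be taken as evidence of poor mixing.

Later analyses that do not need N will use the recorded species alone to save computing time.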